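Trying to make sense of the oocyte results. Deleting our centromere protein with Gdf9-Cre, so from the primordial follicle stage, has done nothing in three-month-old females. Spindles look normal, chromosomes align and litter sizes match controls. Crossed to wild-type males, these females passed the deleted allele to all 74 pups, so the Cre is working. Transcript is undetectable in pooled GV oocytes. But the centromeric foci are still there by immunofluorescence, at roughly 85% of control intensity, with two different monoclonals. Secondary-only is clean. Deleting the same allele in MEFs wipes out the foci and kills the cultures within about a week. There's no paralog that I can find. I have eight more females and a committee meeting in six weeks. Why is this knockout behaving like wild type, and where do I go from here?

Your best bet is that the protein was loaded before Gdf9-Cre acted and has stayed at centromeres ever since. Arrested oocytes don't dilute it by dividing, whereas MEFs do. There is good precedent in CENP-A and meiotic cohesin, which both persist for months in mouse oocytes with little or no replenishment. Your controls make failed deletion and antibody artifacts unlikely, so you have probably removed the gene without yet testing the protein's function.

I would proceed in this order.

1. Remove the protein acutely with Trim-Away, working out conditions in wild-type GV oocytes to spare your knockouts. Inject Trim21 mRNA and concentrated, azide-free antibody, hold in milrinone for a few hours, then release and score alignment, polar body extrusion and ploidy. Include control IgG and confirm that the foci disappear, since nuclear protein may be accessible only after envelope breakdown, and some chromatin proteins resist.
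2. Use three females shortly before the meeting for a second intensity measurement, stained alongside age-matched controls and normalized to CREST. Treat the mouse as the replicate. Add juveniles if you have them, since slow decay will be hard to see over six weeks.
3. Age the other five to 12 months or so, with controls, then assess foci and aneuploidy. A phenotype may emerge only as the pool runs down.
4. Inject mRNA for a tagged version into wild-type GV oocytes. Little centromeric incorporation during arrest, despite good expression, would support low turnover.

If Trim-Away fails, the longer routes are a degron knock-in or deletion in fetal germ cells, though early deletion may kill them while they are still dividing.

For the committee, present this as evidence of a remarkably stable protein, with about 85% remaining three months after gene deletion.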